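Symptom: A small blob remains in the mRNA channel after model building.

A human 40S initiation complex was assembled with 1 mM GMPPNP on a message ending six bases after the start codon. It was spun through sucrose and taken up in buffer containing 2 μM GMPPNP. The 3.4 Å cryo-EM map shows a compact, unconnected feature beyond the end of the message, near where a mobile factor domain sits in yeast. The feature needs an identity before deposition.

Try GMPPNP before the yeast domain. The final buffer is misleading, because nucleotide added during assembly may survive pelleting in a site left free of RNA. Compare the blob with a nucleotide elsewhere in the map. If their sizes match, fit GMPPNP, looking for base stacking and phosphates beside basic residues or magnesium. Refine it and rival additives against one half-map, and check against the other. Report a sound fit as a probable reconstitution artifact, quoting the 1 mM. Evidence for such retention is thin, so check by omitting or replacing the analog.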